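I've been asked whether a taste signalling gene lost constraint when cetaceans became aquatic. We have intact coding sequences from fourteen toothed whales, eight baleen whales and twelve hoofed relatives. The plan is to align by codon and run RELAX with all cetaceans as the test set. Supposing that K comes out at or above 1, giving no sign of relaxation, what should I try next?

Before collecting more genomes, I should consider that one estimate would cover two long-separated groups. When parts move in opposite directions, their combined value hides the movement. Myosin phosphatase in fly follicle cells looks constant across the cell's basal surface, because gains in one patch are offset by losses around it.

Toothed and baleen whales could offset each other too, and I'd abandon a hypothesis that holds for one of them. That's only a suspicion for this gene, and I can't say which group it would be.

With RELAX, though, one subclade can even drive significant intensification while another in the same habitat is significantly relaxed. So I'll define the two groups now and test each, internal branches included, against the hoofed relatives. I'll specify that reference explicitly, leave the other whales unlabelled, and correct for multiple tests. If the K estimates conflict, I'll report both and repeat the pooled run without the apparent driver.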